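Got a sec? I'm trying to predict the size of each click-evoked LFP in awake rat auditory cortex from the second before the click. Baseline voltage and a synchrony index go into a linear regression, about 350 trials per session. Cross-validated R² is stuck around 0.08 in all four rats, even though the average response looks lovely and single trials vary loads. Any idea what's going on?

My best bet is that those two features miss most of what matters in awake cortex, so 0.08 is plausible. I'd check these in order:

- The summaries discard frequency and phase. If your index is the usual 1 to 5 Hz over 1 to 50 Hz power, it may be too narrow, since waking states also differ at higher frequencies. The best band for auditory cortex is uncertain, so try numerator upper limits from 5 to 40 Hz, choosing within training folds. Then try ridge regression on log band powers plus the last 200 ms of voltage in 10 ms bins, filtered causally.
- Ongoing LFP contaminates your amplitudes. Average a fixed 10 ms window around the peak, then repeat at click-free times. Similar variance there means mostly background, and similar R² suggests you're predicting that background.
- The relationship may be curved. Plot amplitude by predictor quintile, and add splines or an interaction if needed.

Start with the click-free check, and cross-validate in contiguous blocks. If nothing helps, add movement, pupil and head position, which changes the level at the ear with a free-field speaker.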